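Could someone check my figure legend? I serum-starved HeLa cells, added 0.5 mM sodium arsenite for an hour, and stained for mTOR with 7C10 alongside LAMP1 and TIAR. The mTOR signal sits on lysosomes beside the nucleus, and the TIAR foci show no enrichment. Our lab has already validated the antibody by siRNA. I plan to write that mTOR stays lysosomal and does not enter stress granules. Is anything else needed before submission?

Most people would cite the siRNA control and submit, but that control only validates the signal you can see. Different mTOR antibodies reveal different pools, and 7C10 can miss the one in granules.

Prepare matched coverslips, with and without arsenite. Stain one set with 7C10 and LAMP1, and the other with Santa Cruz sc-1549-R and TIAR, keeping these two rabbit mTOR antibodies apart. If sc-1549-R is unobtainable, screen antibodies against other epitopes on arsenite-treated cells. Confirm any granule signal by knockdown, since cross-reactivity remains possible, and describe each compartment using its own antibody.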